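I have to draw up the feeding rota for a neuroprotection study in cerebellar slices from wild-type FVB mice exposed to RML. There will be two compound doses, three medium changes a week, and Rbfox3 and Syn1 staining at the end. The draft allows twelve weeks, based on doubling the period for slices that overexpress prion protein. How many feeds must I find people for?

Thirty-six, if the end date is right. But that date is extrapolated from an unusually quick model, and nothing ties the factor of two to my tissue. When a sluggish system is examined on a brisk one's schedule, its eventual response gets written off. A mutant sensitive to illudin S can look nearly normal if DNA copying is measured straight after dosing, probably because the drug has not yet formed its lesions.

I suspect that my untreated infected slices would look similarly unharmed at week twelve. Neither dose could show a benefit, and we would have spent three months without testing them.

In CD1 slices with RML, events unfold at roughly their pace in the animal. Prion load is near its maximum by day 77, yet neuronal and synaptic loss becomes measurable only from day 140. The slices can last 168 days, making days 140–168 the window for comparison. FVB may differ, so I will check when infected FVB mice lose cerebellar neurons and include spare infected and mock slices for monthly staining. Provisionally, I will staff 72 feeds over 24 weeks, with the main harvests on days 140 and 168.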